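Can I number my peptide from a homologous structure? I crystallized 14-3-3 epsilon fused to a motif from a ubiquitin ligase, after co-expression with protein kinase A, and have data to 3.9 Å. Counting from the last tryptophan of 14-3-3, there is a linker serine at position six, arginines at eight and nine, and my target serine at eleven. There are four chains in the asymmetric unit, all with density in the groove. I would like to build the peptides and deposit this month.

Your serine at six has arginines two and three positions after it, mirroring the arrangement at eleven. Protein kinase A may phosphorylate it too, and that segment could bind backwards with its phosphate in the normal pocket. Copying a homolog would hide this at your resolution.

Calculate maps without peptide, and make sure each peak is more than an isolated sulfate. Measure from the bound residue's alpha carbon to that of every nearby terminal tryptophan, including symmetry mates, since tails often visit another dimer. At 3.5 Å per residue, position six reaches about 21 Å and position eleven about 38 Å. If every tryptophan is well beyond 21 Å, six is excluded. Otherwise both remain possible.

Above all, trace the connection and count. A continuous path holding only six residues favors the linker. Refine each feasible site in both directions with identical settings, comparing omit density and geometry for each groove separately.

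The evidence for reversal is slender, so eleven may well be right. Mass spectrometry locates phosphates, but changing serine six to alanine tests binding better. Leave serine and threonine out of future linkers. If the models tie, deposit only backbone and phosphate and explain why.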